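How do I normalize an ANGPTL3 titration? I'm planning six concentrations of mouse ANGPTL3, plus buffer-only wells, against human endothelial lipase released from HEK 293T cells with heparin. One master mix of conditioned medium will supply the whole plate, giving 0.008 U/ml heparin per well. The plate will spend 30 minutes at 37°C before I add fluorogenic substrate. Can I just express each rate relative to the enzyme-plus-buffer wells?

Yes, you can. That reference becomes misleading when test wells contain more heparin than the controls, because 1 U/ml can accelerate the lipase's loss of activity at 37°C while also blocking ANGPTL3. Your master mix puts the same heparin in every well, and all wells are warmed together, so background decay is shared. At 0.008 U/ml, ANGPTL3 inhibition is also preserved.

Your ordinary control is therefore the correct one. At each concentration, calculate 1 − (rate with ANGPTL3 / rate with buffer), and plot that against dose.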